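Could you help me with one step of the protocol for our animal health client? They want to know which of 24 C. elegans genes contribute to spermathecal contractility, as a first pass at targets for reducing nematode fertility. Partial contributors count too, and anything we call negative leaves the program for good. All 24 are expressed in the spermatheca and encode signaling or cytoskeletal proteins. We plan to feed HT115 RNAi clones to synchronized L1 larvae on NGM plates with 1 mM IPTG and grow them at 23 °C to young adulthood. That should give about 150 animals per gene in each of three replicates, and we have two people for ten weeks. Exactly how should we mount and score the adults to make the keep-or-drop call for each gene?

The usual method is to immobilize adults and count occupied spermathecae, since poor contraction retains embryos. Because negatives are dropped permanently, what matters is whether a real contributor could look normal.

Sample size is ample, and rapid azide arrest limits changes on the slide. However, occupancy reflects both how often oocytes enter and how long they stay. Feeding RNAi is systemic, and signaling or cytoskeletal genes may also act in the sheath or germline. A knockdown that halves ovulation rate and doubles transit time gives 0.5 × 2 = 1, or normal occupancy. A plc-1 control could trap embryos perfectly while that gene is missed. Modest slowing or faulty valve timing could also escape a snapshot, and brood counts would not isolate contraction.

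Filming transit separates these effects and appears affordable. With two controls, 26 conditions × 6 animals × 3 replicates gives 468 recordings. At roughly half an hour each, 468 × 0.5 = 234 microscope hours, or 234 ÷ 8, about 29 hours weekly over eight weeks.

The call should therefore rest on live imaging. Mount young adults in M9 with polystyrene nanobeads on 5–10% agarose pads, without azide, and record an early ovulation by DIC at one frame per second at 23 °C. Stagger batches, each with empty-vector and plc-1 controls. Blind-score entry, time from distal valve closure to completed exit, and any trapping, reversal or fragmentation.

Keep genes with transit times shifted in either direction beyond control variation, or excess failures, in at least two replicates. Drop those normal in all three, and hold ambiguous or non-ovulating cases. As the one precaution, confirm knockdown before any drop, since ineffective RNAi also looks normal.

This should catch strong contributors with high confidence and moderate ones with reasonable confidence, although very small effects may still escape.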